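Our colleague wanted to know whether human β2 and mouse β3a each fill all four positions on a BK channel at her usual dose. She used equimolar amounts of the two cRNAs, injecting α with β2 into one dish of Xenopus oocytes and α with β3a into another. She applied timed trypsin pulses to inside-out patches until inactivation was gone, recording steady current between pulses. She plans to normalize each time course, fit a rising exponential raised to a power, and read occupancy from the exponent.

Each oocyte received only one kind of β subunit, so the two never competed for α. Her planned analysis is the right one.

Equal doses become misleading when human β2 and mouse β3a are injected into the same oocyte. There β2 has an advantage of roughly fourfold or more, and currents look like β2 alone even though β3a expresses well by itself. Such mixtures need a 4- to 24-fold β3a excess and a fitted factor that converts injected ratios into effective ones. Her patches have no β2:β3a ratio to convert.

She should divide steady current by its fully digested value to obtain f, then fit f = [1 − exp(−t/τ)]^n for each subunit. Here t is cumulative trypsin exposure and τ is the digestion time constant. The power arises because a channel keeps inactivating until its last inactivation domain is removed. Since β2 digests about sevenfold more slowly, each subunit needs its own τ. An exponent near four supports full occupancy, and she can report it that way.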